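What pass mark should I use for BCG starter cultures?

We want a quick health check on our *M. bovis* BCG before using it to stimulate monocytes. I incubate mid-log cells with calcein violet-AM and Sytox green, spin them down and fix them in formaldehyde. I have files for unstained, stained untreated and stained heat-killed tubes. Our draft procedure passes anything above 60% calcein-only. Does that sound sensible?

Allowing 60% to cover poor dye entry and fixation damage is a common choice, but it could pass ageing starters. Those losses are small in *M. tuberculosis*, where log-phase cells read about 90–95% calcein-only and 0–5% Sytox-only. Aim there provisionally. Use your unstained file for the calcein cutoff, then widen the Sytox edge to enclose the stained untreated live cluster, background fluorescence included. If many double-positives remain, check culture age. These expectations come from H37Rv, so confirm them with fresh BCG and known live/killed mixtures before choosing your pass mark.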